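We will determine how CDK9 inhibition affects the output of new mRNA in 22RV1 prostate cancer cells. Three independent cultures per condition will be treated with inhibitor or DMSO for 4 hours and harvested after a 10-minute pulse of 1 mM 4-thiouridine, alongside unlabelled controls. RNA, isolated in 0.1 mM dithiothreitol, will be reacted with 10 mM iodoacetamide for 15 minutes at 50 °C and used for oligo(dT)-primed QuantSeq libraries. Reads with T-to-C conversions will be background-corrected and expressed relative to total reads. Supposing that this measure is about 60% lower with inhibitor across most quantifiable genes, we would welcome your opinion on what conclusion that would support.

Iodoacetamide alkylates incorporated 4-thiouridine so that it appears as T-to-C conversions, and oligo(dT) priming samples polyadenylated 3′ ends. Converted reads therefore represent transcripts whose ends were made and polyadenylated during the pulse, which suits the aim of measuring new mRNA output. Ten minutes will label only a small share of the RNA, but the unlabelled controls establish the error background, and the claim is limited to quantifiable genes.

The main question is whether expressing the signal relative to total reads could distort a global change. In ordinary RNA sequencing, a uniform decrease disappears on normalisation. Here, however, the denominator consists overwhelmingly of older, unlabelled mRNA, which provides an internal reference. To produce a 60% fall with no change in synthesis, that pool would have to grow 2.5-fold in four hours, which is implausible under CDK9 inhibition.

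The pool should instead shrink somewhat as short-lived transcripts decay without full replacement, making the measured decrease slightly conservative. As a rough illustration, if mRNA per cell fell by 20%, new output would be 0.4 × 0.8, or 32% of control. That is a 68% reduction and leads to the same conclusion. Spike-ins added per cell would be needed only if an exact absolute figure were wanted.

A widespread decrease also fits the role of CDK9 in releasing paused RNA polymerase II into productive elongation, although a 3′-end measurement does not itself distinguish effects on pause release, elongation and end processing.

Provided the three cultures agree, the result would support the conclusion that four hours of inhibitor treatment broadly reduces the production of new polyadenylated mRNA in 22RV1 cells, by about 60% or somewhat more, across most measurable genes.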